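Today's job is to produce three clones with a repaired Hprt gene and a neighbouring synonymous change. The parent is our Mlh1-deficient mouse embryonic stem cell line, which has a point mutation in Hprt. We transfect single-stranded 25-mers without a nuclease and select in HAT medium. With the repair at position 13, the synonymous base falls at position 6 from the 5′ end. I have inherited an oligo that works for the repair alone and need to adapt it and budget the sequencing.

It is tempting just to change base 6 and reorder. But HAT survival only tells me that the centre arrived. The 5′ arm apparently gets clipped by an endonuclease once the oligo has annealed, losing six to eight bases, and my extra change is inside that stretch. I would probably end up sequencing mostly single edits.

Would a protected 5′ end fix it? No, because an internal cut bypasses the end. A terminal locked base or acridine could give me fuller plates with much the same poor fraction of useful clones.

Any cut between 6 and 13 separates the changes, and the bonds to guard are those directly inward of 6. The rule is three phosphorothioates from k to k+3, so I will specify 6–7, 7–8 and 8–9. This is the line of the order to check twice. Starting at 9 would leave exposed bonds next to my mutation and probably waste much of the benefit. Everything else stays phosphodiester. Base 6 is ordinary DNA, and base 13 is a locked nucleic acid. Had the extra change been in the 3′ arm, I would have locked that base instead.

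I hope for a large majority of double edits, but the rule has only been shown for position 5 at one reporter locus. I will therefore transfect protected and unprotected versions side by side, count resistant colonies per cell, and sequence a sample to estimate the double-edited fraction p. The product of those two numbers decides which oligo I use. I will seed extra dishes, since a 5′ mismatch costs colonies even without mismatch repair.

For the budget, I need the smallest n where Binomial(n, p) gives at least three successes with 95% probability. That is seven colonies at p = 0.7, against about sixty at 0.1. I will recalculate after the pilot and freeze spares. If anyone wants this in repair-proficient cells, I cannot promise the same rescue.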